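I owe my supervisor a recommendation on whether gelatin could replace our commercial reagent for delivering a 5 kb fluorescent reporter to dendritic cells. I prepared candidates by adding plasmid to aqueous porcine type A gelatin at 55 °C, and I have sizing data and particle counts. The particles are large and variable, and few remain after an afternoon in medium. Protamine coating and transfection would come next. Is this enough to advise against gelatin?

A rejection now would blame gelatin for faults that your preparation probably introduced. Particles assembled at 55 °C tend to be more than twice as wide as those assembled at 37 °C, and far less consistent. Yours also had no stabilizing treatment, without which losing around nine tenths within hours in medium is unsurprising. Make a fair candidate before you decide.

1. Correct the temperature first. Use 55 °C to dissolve the gelatin, then hold it and the plasmid at 37 °C until both have equilibrated. Purified water at roughly pH 6 is sufficient.
2. Prepare DNA at 100 µg/mL and gelatin at several concentrations from 2 to 10 mg/mL. A 3 mg/mL solution gives a 30:1 weight ratio.
3. Transfer DNA into an equal amount of gelatin solution by volume, and give it one minute at the vortexer's maximum speed.
4. Record size, polydispersity and zeta potential for every ratio. Carry forward a slightly positive or slightly negative preparation of 150–200 nm with polydispersity of about 0.2. Avoid untested intermediate ratios, which may be neutral and aggregate.
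5. Put the formed particles through four cycles, each comprising half an hour at 55 °C and five minutes at 0 °C. At this stage heating and chilling are thought to set the complexes, sparing the DNA any covalent crosslinker. Keep some uncycled as a control.
6. Count both portions by nanoparticle tracking on entering 37 °C medium and four hours later. Divide the final count by the initial one. Retaining about a third would be a reasonable outcome after cycling.
7. Coat both with protamine and compare their transfection with your commercial reagent.

Base your recommendation on that last comparison. Cycling is not expected to impair delivery, but evidence across cell types and ratios is lacking, which is why the control matters. Recheck mixing temperature and ratio whenever the gelatin or buffer changes.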